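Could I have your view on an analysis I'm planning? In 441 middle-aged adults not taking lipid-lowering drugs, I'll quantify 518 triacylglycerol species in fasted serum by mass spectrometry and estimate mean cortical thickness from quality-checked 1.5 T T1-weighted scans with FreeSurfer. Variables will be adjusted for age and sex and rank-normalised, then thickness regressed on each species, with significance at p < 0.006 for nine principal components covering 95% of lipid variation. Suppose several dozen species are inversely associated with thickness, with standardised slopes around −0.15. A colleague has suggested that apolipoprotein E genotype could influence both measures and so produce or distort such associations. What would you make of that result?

Your colleague's mechanism is plausible, since apolipoprotein E governs the clearance of the triglyceride-rich particles that carry these species, and ε4 is linked to later cortical loss. However, a confounder contributes roughly the product of its correlations with the two measures. Genotype explains perhaps one or two percent of fasting triglyceride variance, and probably less of mean thickness in middle age. Correlations of roughly 0.1 each would produce a slope of 0.01, whereas producing 0.15 needs nearly 0.4 on both sides. Also, ε2 and ε4 both tend to raise triglycerides while having opposite effects on Alzheimer's risk, so their contributions may partly cancel.

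Following the lipids from their source raises a larger question. Fasting removes most chylomicrons, leaving mainly liver-derived particles whose output tracks adiposity, insulin resistance and alcohol intake. Extraction and ionisation favour some species over others, but similarly across participants, and ranking removes the absolute scale. What survives is the shared metabolic signal. If adiposity correlated at roughly 0.35 with a species and −0.15 with thickness, it would contribute about −0.05, a third of your slope. That bears on the explanation, although the association would still be real.

With 441 people, the standard error is about 0.047, so −0.15 gives a p value near 0.002 and passes your threshold. Because the species travel in the same particles and share fatty acids, several dozen hits probably represent only one or a few underlying signals.

I would read the result as a modest inverse association between a correlated group of triacylglycerols and cortical thickness, explaining about 2% of the adjusted variance, without claiming that the lipids thin the cortex. Apolipoprotein E is very unlikely to account for it. Add genotype if you have it, expecting little change, and use adiposity and total triglycerides to explore how specific the association is.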